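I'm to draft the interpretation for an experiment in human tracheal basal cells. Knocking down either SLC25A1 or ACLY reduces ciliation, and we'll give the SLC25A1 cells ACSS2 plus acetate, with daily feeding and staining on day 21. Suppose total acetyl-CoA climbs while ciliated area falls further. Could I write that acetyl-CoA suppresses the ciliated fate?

That sentence attributes everything to quantity, when we would also have changed the source. Molecules made by different enzymes can end up doing different work, and a lysate hides the distinction.

Our extra acetyl-CoA would come from acetate, while the supply from citrate stayed low. I could end up calling it an inhibitor when cells actually need it from ACLY. The matching knockdowns implicate that route, but promise nothing about substitutes.

So I couldn't write that. Further loss is expected with this bypass in airway cells, probably because the pools differ, though ACSS2 overexpression might be harmful in itself. I'll ask for enzyme and acetate to be varied separately in control and knockdown cells. I'll also add SLC13A5 to the SLC25A1 cells, with and without citrate, and confirm uptake. The expected partial rescue by transporter plus citrate would let me write that ciliation depends on the citrate route.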